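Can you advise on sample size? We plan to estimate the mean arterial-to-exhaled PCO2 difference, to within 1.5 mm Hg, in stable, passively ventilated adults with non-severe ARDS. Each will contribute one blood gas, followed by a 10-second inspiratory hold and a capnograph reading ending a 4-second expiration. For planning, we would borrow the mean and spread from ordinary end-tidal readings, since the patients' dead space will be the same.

Correlated repeats often upset such calculations, but you have one pair per patient.

Your planning figures, however, come from a system in motion and are being applied after a rest. When part of an error reflects unfinished settling, both its size and its spread can change.

Here the rest probably lets gas mix and slow lung units empty. Borrowing an SD of 5.7 would call for nearly 60 patients, and you would expect a large deficit that won't appear.

The ordinary gap doesn't persist as fixed dilution. Your hold and long expiration remove it on average, leaving the first exhalation about 1–2 mm Hg above arterial, with an SD near 3.3. Plan on those values, which require a little over 20 patients for a 95% interval of ±1.5. Because that SD is thinly supported, allow for about 30, and specify in advance a check of the spread midway through recruitment.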